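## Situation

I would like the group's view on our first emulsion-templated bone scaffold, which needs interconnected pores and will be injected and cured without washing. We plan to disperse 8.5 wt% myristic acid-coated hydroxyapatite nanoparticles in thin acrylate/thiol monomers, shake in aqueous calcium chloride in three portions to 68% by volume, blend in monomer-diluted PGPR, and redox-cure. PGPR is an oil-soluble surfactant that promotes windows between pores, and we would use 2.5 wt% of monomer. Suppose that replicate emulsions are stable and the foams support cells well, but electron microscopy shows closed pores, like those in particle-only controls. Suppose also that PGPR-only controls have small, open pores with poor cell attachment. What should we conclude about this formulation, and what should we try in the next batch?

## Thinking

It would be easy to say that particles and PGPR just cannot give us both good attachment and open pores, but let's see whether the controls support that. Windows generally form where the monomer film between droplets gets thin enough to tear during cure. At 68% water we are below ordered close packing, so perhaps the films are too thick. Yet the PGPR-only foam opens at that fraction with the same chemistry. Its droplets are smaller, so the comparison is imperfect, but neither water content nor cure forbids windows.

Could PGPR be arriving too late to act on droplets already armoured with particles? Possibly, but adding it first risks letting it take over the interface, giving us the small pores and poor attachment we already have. First and last are not our only choices, though, because the water goes in as three portions. After two, the particles have had the interface to themselves, and adsorbed particles are hard to dislodge, so much of the mineral lining should stay. The third portion then creates new surface. PGPR that is present at that moment can compete for it without having to penetrate a finished shell. That could leave patches of surfactant, where films can thin and tear, among the mineral that cells attach to.

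Our present order offers no such opening, which would explain why the foam resembles the particle-only control. So I would conclude that this procedure gives closed pores, without yet blaming the composition. Raising the dose is a poorer first move, since all of it stays in the patient.

For the next batch, let's keep every amount the same, shake in two portions of calcium chloride, add the diluted 2.5% PGPR, and then shake in the last portion before curing. I think this has a reasonable chance of opening windows, but the mechanism is unproven and such timing effects may not carry over from one lab to another. We should check by electron microscopy against a batch with PGPR added last, and confirm that cells still attach and survive on the unwashed foam.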